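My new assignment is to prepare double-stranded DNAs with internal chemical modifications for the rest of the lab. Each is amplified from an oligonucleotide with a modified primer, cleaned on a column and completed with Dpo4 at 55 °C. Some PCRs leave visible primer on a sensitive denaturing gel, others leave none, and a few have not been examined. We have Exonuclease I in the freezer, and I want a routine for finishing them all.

I will sort them by residual primer. Samples with none detectable can receive exonuclease directly. All others, including unchecked ones, get a column immediately after fill-in to remove Dpo4 and dNTPs, followed by magnesium-containing buffer and digestion.

Otherwise I would start a race at 37 °C that the nuclease might lose. Primers pair more readily there, and Dpo4 can convert them into duplex dimers that Exonuclease I cannot degrade. No safe primer level has been established, so I will compare gels before and after digestion, watching for new bands below each product.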